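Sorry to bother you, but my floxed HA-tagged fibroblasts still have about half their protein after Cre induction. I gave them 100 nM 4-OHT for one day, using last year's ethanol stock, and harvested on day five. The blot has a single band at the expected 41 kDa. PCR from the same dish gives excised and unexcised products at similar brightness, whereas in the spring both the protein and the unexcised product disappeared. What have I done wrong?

My best bet is that the 4-OHT has lost potency. It can isomerise, degrade in light or precipitate during storage, and a single day at 100 nM leaves little margin. The unexcised PCR product points to incomplete recombination, so simply waiting longer for the protein to turn over won't fix it.

Make a fresh stock from powder, ideally the Z isomer, at 5 to 10 mM in ethanol, warming until it dissolves. Store it in dark, tightly sealed aliquots at −20°C or below and replace it every few months. Treat subconfluent cells with 500 nM for three days, refreshing daily, and harvest on day five to seven.

To find the cause in the same experiment, include old and fresh stocks at your original 100 nM for one day, plus an ethanol control. If only the fresh stock clears the unexcised band, you have your answer. PCR often favours the shorter product, so judge by loss of the unexcised band rather than relative brightness.

If even the stronger fresh treatment stalls halfway, some cells have probably silenced or lost CreER since the spring. Thaw an early vial, or reselect if the Cre construct has a marker. Failing that, subclone and test for complete deletion, or deliver Cre by adenovirus, which bypasses both the drug and CreER.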